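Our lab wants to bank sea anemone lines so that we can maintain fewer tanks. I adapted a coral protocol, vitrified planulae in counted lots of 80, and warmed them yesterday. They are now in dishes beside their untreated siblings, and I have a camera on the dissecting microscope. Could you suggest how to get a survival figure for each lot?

A swimmer is not necessarily a whole larva. Vitrified coral larvae can apparently break into pieces that look and swim like small, normal larvae, inflating survival despite an accurate starting count. Whether your anemones do this needs checking.

Count only normally shaped planulae that swim forward. Photograph a random sample and their untreated siblings against a scale, estimate volumes from the outlines, and compare the distributions. If the warmed swimmers are much smaller, report swimmers divided by 80 as an upper bound on survival, together with the ratio of median volumes.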